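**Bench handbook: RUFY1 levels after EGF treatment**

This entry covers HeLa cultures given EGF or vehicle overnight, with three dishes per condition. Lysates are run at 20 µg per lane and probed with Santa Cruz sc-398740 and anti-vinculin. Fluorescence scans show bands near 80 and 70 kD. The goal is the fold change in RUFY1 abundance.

1. Outline only the 80 kD band. This antibody's 70 kD band matches the short isoform in size but withstands knockdown in HeLa, so adding it dampens real changes.
2. Subtract background sampled away from both bands, to avoid oversubtraction.
3. Divide by vinculin to correct loading, then by the blot's vehicle average to get fold change.
4. Label the result "long-isoform RUFY1", because the short form goes unmeasured.
5. Confirm with a knockdown of all isoforms, since supporting evidence is sparse. The outlined signal should fall steeply.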